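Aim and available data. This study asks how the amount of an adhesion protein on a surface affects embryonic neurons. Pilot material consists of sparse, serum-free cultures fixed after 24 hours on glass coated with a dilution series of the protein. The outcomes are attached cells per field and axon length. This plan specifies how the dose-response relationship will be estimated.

We will estimate density dependence only from surfaces where the protein is tethered to regularly spaced gold dots and the remaining glass is passivated with polyethylene glycol (PEG). The pilot will be descriptive, since ordinary glass can sustain enough attachment and growth to flatten a real response. Cell-shed protein is the inferred cause. Because evidence across laboratories is mixed, each run must include bare glass to measure this background, along with laminin as a positive control.

A batch will qualify if PEG-only glass holds essentially no cells at 24 hours, electron microscopy confirms the spacing, and immunostaining, cells and axons end at the pattern boundary.

Ectodomains will be oriented through a membrane-proximal His tag on hexagonal arrays spanning 30–140 nm. The predictor will be molecules per µm², calculated as 1.155 × 10⁶/d² for spacing d in nanometers, assuming single occupancy.

Each outcome will have its own analysis, allowing for thresholds. Abrupt changes or dips will prompt additional spacings. Differences from the pilot will not be attributed solely to passivation, because tethering also alters orientation and uniformity.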